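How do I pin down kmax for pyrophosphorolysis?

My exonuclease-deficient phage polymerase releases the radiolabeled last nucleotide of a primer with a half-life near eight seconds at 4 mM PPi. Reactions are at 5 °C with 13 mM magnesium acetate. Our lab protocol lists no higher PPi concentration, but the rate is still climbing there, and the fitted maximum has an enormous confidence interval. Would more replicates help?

Freshly mixed magnesium and PPi stay in solution for about half a minute, even well beyond their solubility limit of roughly 5 mM. You can therefore collect higher points, which will help far more than replicates.

Put PPi in with the enzyme and DNA, leaving out magnesium, once you have verified that it cannot bind that way. Trigger the reaction with magnesium containing about 20 µM of the terminal dNTP, unlabeled. This blocks label reincorporation and further shortening. Take all samples within about 20 seconds.

Try 6, 8, 10 and 12 mM, aiming for twice Kd,app, and fit k = kmax[PPi]/(Kd,app + [PPi]) to the uncorrected rates. A speciation calculator may predict a collapse from lack of free Mg²⁺, but rates can remain hyperbolic when dNTP release is much slower than chemistry.

This rests on one enzyme under one set of conditions, so watch a blank for cloudiness. Traces that stall late suggest precipitation. Slower starts at the top concentrations call for a repeat with more magnesium. Report your constants as apparent.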